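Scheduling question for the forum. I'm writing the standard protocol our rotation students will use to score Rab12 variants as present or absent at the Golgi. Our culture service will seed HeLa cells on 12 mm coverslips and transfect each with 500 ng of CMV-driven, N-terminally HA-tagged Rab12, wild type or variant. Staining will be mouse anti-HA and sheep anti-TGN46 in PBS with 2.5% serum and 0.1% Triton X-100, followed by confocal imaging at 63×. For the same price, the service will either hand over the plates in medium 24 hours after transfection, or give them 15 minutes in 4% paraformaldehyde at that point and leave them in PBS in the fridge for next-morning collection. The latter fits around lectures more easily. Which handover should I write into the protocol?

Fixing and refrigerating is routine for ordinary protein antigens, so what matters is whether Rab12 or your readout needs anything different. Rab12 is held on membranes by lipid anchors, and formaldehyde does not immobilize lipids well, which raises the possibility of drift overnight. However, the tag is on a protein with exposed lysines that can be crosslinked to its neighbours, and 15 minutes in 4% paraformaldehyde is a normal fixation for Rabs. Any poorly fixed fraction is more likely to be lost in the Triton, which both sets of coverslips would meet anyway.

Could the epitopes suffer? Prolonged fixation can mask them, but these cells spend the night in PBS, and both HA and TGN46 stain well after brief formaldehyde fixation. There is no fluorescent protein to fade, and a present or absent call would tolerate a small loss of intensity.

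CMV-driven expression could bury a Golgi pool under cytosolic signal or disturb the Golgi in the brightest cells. A disturbed Golgi will show in the TGN46 channel, but a buried pool gives no such sign, so I need to know whether the microscope can uncover it. Confocal sectioning rejects light from above and below the focal plane. It does not reject light from cytosol lying among the Golgi membranes within that plane, and lowering the gain dims both together. If contrast is poor, the remedy has to come in sample preparation, while the soluble protein can still leave.

Optics cannot tell me how poor the contrast will be. Limited experimental evidence suggests that the haze can conceal Golgi Rab12 altogether in HeLa cells, and that extracting unfixed cells uncovers it. Reports are mixed, so the effect may be smaller in your system.

Write in the live handover. Students should rinse in cold buffer of 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate, permeabilize in it with 40 µg/mL digitonin for five minutes on ice, wash away the cytosol, and then fix for 15 minutes in 4% paraformaldehyde. Try wild type with and without extraction before issuing the protocol, and have students exclude cells whose TGN46 pattern is disrupted.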